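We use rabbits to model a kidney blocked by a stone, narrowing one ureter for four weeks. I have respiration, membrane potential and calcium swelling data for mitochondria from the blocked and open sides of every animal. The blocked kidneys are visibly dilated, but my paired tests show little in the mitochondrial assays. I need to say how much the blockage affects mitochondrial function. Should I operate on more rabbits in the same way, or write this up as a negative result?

Run a new cohort that includes concurrent sham-operated rabbits, with the ureter exposed but not narrowed, and keep them for the same four weeks. Adding only obstructed animals would just measure this quantity more precisely:

Blocked − open = (blocked − sham) − (open − sham).

The result is small when neither kidney changes, and also when both deteriorate. The open kidney picks up extra work and shares the animal's circulation. In mice obstructed for two weeks, it can lose something like half its ADP-stimulated respiration on succinate. Support for that is limited and may not extend to partial obstruction in rabbits, which your shams will let you check.

Once you have the animals, proceed as follows.

1. Prepare blocked, open and sham kidneys side by side, and assay them at the same protein concentration.
2. Use both succinate plus rotenone and pyruvate plus malate. Pyruvate respiration and steady membrane potential can look normal in mitochondria with other defects.
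3. Show raw absorbance at 520 nm next to (initial − final)/initial. A weak calcium response may mean that the mitochondria were swollen at the outset.
4. Test low absorbance with EGTA and cyclosporin A controls before calling it permeability transition, since preparations of different purity scatter differently. Check recovery too, though matching yields cannot establish health.
5. Give confidence intervals for all three differences in the equation, keeping each rabbit's kidneys paired. For every endpoint separately, call the open side normal only if its interval against sham rules out a meaningful change.

If you must write now, state that you detected no difference between sides and cannot distinguish an absent effect from one in both kidneys. Your paired tests remain valid for asking whether the sides differ, but the size of the blockage's effect has to come from the sham comparison.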